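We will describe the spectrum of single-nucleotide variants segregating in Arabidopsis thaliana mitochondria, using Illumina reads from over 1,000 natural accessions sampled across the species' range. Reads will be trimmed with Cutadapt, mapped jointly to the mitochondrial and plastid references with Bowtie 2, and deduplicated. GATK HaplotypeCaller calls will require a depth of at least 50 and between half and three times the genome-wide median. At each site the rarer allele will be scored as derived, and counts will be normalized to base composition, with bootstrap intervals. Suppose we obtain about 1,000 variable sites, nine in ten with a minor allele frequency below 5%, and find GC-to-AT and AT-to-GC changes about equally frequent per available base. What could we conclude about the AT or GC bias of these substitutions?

We would conclude that these segregating substitutions show no appreciable AT or GC bias, within the bootstrap intervals. Scoring the rarer allele as derived will reverse some changes, but too few to alter that reading. Under neutrality, the chance that a minor allele is ancestral roughly equals its frequency, which is below 5% at nine sites in ten. Even if a quarter of the remaining sites were reversed, only roughly 3–7% of all calls would point the wrong way. That would shrink a true twofold bias to about 1.8-fold, still readily detected with 1,000 sites. Equal frequencies per available base therefore indicate an approximately balanced spectrum.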